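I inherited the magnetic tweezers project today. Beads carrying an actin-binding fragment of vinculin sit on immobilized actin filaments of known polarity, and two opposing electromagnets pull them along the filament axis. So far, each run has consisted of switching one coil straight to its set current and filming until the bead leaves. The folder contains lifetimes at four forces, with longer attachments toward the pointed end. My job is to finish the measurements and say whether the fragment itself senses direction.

My first impulse is to fill in more forces, but every lifetime here follows an abrupt rise in load. I would be assuming that the bond forgets that rise. In an optical trap, sudden loading can produce a directional difference that is absent under slow ramps, and switching a coil relies on the same assumption. The evidence covers just one dynein fragment, with the spike an unproven explanation, so I cannot tell whether our coils are gentle enough. Trimming short events won't help if the survivors have been altered too.

Slow ramps on this same preparation therefore come first.

1. I have no trap stiffness to multiply by stage speed, so I will use the force calibration to program currents that add 5–6 pN each second, alternating directions.
2. I will count only bonds formed at zero force. That means checking for residual magnetization and rejecting beads that reattach under load.
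3. I will get the delivered loading rate r(F) from line fits to calibrated force over the 200 ms preceding each rupture, since force need not track current linearly.
4. For each polarity, I will compute k(F) = r(F)p(F)/S(F), with p the probability density of breaking forces and S the share of bonds that reach F intact.
5. I will bootstrap the intervals and run a Kolmogorov–Smirnov test on pointed-end versus barbed-end breaking forces.

Would I believe a null result? I would need these ramps to resolve a known asymmetry, such as that of the nucleotide-free dynein motor domain on microtubules. I also want unloaded fluorescence lifetimes to compare with my low-force rates, although any lift on the bond may hasten release. And I need evidence that the fragment adopts its intended conformation.

Then I can lay the old rates over the new ones, direction by direction. If they coincide, the folder stands. If they separate, I will report a protocol-dependent asymmetry and vary the current's rise time to investigate.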